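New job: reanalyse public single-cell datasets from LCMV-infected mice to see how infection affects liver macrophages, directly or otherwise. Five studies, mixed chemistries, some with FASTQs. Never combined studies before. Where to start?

Start by analysing each study separately, then look for effects that repeat across them. First make a sample sheet with one row per mouse, recording virus strain, dose, day, sex, genotype, digestion, sorting, chemistry and available files. Armstrong and clone 13, or early and late time points, answer different questions. Pilot everything on the best-replicated study with FASTQs and its own uninfected controls.

Reprocess the available FASTQs with one version of Cell Ranger or STARsolo, using a mouse reference plus the strain's L and S segments, with NP, GP, L and Z annotated as genes. Deposited BAMs can often be converted back if they retain unmapped reads. Matrix-only studies remain useful for host responses, but usually omit viral counts.

Do quality control per sample, starting around 500 detected genes and under 10 to 15% mitochondrial reads, then adjusting to the distributions. Use scDblFinder for doublets and SoupX or CellBender for ambient RNA, which is heavy in liver. Integrate with Harmony, or scVI if chemistry differences persist, only to label cells. Separate Kupffer cells (Clec4f, Timd4, Vsig4) from recruited monocytes (Ly6c2, Ccr2), using several markers because infection can lower the resident ones.

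For testing, sum raw counts per mouse and cell type, and compare infected with control within each study using edgeR or DESeq2. Aim for at least three mice per group and roughly 20 cells per pseudobulk. Combine comparable fold changes with a random-effects meta-analysis, treating unreplicated studies as supporting evidence. Examine proportions separately, since replacement by monocytes can masquerade as Kupffer cell reprogramming.

Direct versus indirect effects will be the hardest part. LCMV RNA isn't polyadenylated, but standard oligo-dT 10x 5′ libraries can still capture it well, so look in any 5′ studies first. Sensitivity in infected tissue and with 3′ kits is uncertain, so check each study against its uninfected controls and empty droplets, and don't compare positive fractions across chemistries. A cell without viral reads may still be infected, while a positive macrophage may have eaten infected material. Where counts exceed ambient levels, compare positive and negative cells within the same mouse, matching for depth, then compare the negative cells with uninfected controls to estimate bystander effects. Otherwise, report the overall response, including interferon programmes, and leave the direct effect unresolved.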